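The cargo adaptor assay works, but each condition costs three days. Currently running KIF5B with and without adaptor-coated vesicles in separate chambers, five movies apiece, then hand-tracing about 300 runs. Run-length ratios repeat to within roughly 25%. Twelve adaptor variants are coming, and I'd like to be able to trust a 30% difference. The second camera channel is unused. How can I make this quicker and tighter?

Put both conditions in the same chamber and automate the tracing. With 300 runs per condition, counting error on the ratio is only about 8% (12% if that's 300 in total), so much of your 25% probably comes from differences between chambers, days or tracing decisions.

- Use the spare channel for a far-red lipid dye in the vesicles, at around 0.1 to 0.5 mol%. Motors moving with a vesicle are your cargo runs, and those without are an internal control on the same microtubules. Check bleed-through with single-label samples, and confirm once that the free motors match a vesicle-free lane, since shed adaptor could affect them.
- Track with TrackMate, or use KymoButler on kymographs. Validate against a couple of your hand-traced datasets, then freeze the settings.
- Aim for 500 to 1,000 runs per population, which brings counting error to about 5 or 6%. Use the same minimum run cutoff throughout, and treat runs that reach a microtubule end as censored.
- Run four to six lanes per session, with wild-type adaptor every time. Keep the motor-to-vesicle ratio and adaptor density fixed, because motor number strongly affects run length. Keep vesicle size and salt fixed too, since a slowly diffusing cargo may lengthen runs on its own by giving a detached motor time to rebind unseen.

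Calculate one ratio per chamber, normalize to that day's wild type, and treat independent days as your replicates. If scatter in that normalized value falls to 10%, three or four repeats will generally resolve a 30% difference, whereas at 25% you would need roughly eight to ten. Retest hits with fresh preparations, since twelve comparisons invite a false positive.

Before starting the variants, run wild type this way on three days to measure the real scatter. If free motors are too rare or differ from the vesicle-free control, use the second color for a separately labeled reference motor that cannot bind the adaptor. Once it is set up, the whole panel could plausibly fit into about ten imaging days.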